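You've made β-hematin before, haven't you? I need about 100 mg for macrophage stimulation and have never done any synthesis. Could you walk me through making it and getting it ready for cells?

I haven't worked at a bench myself, but the standard acid precipitation suits a beginner. Using endotoxin-free water and baked glassware, dissolve 200 mg of hemin in 40 ml of fresh, degassed 0.1 M NaOH, stirring gently for 30 minutes, protected from light. In a fume hood, keep stirring and add propionic acid dropwise over 20 minutes to about pH 4. Then stop stirring and keep it loosely capped in a 70 °C water bath for about 18 hours. Follow and record these conditions, since rushed, unstirred acidification and hotter incubation favor nanocrystals, which can stimulate mouse macrophages more per microgram than parasite-sized crystals.

Pellet at about 10,000 g for 15 minutes and wash with water. Remove unconverted heme with three 3 hour washes in 0.1 M sodium bicarbonate, pH 9, alternating with water and repeating until the supernatant is colorless. Avoid stronger alkali, which dissolves the product. Wash with 70% ethanol and three times with sterile water, then dry a small portion for infrared. Sharp bands near 1660 and 1210 cm⁻¹ confirm β-hematin but not its size, so check each batch by scanning electron microscopy for uniform 0.8 to 1 µm crystals, and remake it if they're far off.

Keep the rest wet, since dried pigment disperses poorly. Quantify it by dissolving an aliquot in 20 mM NaOH with 2% SDS and reading at 400 nm against hemin standards. Adjust to 5 mg/ml and store at 4 °C in the dark.

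Check sterility and endotoxin, including a spiked control, and never filter the suspension. Bath sonicate for 10 minutes before use, then try 10 to 100 µg/ml on cells with a viability readout alongside.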